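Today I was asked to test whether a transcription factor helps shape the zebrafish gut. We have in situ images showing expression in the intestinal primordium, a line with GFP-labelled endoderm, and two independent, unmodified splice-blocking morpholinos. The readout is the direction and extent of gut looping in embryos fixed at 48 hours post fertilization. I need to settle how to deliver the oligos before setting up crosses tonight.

My first question is whether an injected oligo will last until the readout. That becomes a problem in gut experiments at about 6–8 days, when a dose given to the egg has largely worn off. For those, I could soak day-6 larvae in 20 µM morpholino for 24 hours and through the challenge, relying on pinocytic mid-intestinal enterocytes to take it up.

But these embryos are fixed at 48 hours, comfortably within the working period of an injection. They also have no functioning gut to take oligo up from the water. Ordinary injection is the right choice.

I'll inject into the yolk at the one-cell stage, titrating each morpholino to find the lowest effective dose without general toxicity. Siblings will get a matched control oligo or remain uninjected. At 48 hours I'll check splicing by RT-PCR in some embryos and fix the rest. I'll score looping blind and check staging, so that a general delay doesn't pass for a gut defect. If both oligos agree, I'll attempt an mRNA rescue and seek confirmation in a mutant.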